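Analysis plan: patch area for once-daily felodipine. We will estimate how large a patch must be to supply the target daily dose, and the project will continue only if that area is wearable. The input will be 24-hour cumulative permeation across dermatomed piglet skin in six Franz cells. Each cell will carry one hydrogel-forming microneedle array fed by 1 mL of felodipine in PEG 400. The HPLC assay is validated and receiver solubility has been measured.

The area estimate requires needles that stay embedded, since they swell with skin water and barely at all in PEG 400. A loose perforated weight can let them escape, producing zeros that inflate the calculated patch size.

We will therefore surround each inserted array with a 0.5 mm spacer for swelling, cover both with a rigid open steel grid, clamp the stack between the chambers, and only then add formulation. This arrangement has had limited testing, so we will pilot the spacer and confirm swollen, embedded needles before scaling any result.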